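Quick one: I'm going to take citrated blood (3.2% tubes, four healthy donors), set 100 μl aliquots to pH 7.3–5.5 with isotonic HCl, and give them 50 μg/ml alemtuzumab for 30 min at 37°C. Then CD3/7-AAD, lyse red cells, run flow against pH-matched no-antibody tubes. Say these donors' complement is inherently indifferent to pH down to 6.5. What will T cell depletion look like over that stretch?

Picture a T cell in your tube. It waits in citrated plasma, meets a brief pulse of acid, then becomes densely coated with alemtuzumab. Complement attack follows within minutes, provided C1 has calcium and the convertase has magnesium.

Citrate is therefore the main concern. It leaves roughly tens of micromolar of each ion free, enough to stop clotting but, unlike EDTA, generally allowing some complement activity. Abundant CD52 and 50 μg/ml antibody provide a strong trigger, so killing should occur, though possibly below its maximum. Acid also loosens citrate's grip, which could increase killing. However, citrate's relevant pKa is about 5.7 at plasma ionic strength, so reaching pH 6.5 should raise free ions by only tens of percent. A pronounced slope would require complement to be sitting right at its threshold.

Once punctured, the cell may disintegrate during red cell lysis and escape 7-AAD counting. That could understate killing, so count surviving CD3-positive cells against beads or per volume.

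I would expect clear depletion that is roughly flat from pH 7.3 to 6.5, with donor differences in height and perhaps a slight rise towards 6.5. If killing is weak or climbs markedly, compare hirudin-anticoagulated blood before attributing that to complement itself.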